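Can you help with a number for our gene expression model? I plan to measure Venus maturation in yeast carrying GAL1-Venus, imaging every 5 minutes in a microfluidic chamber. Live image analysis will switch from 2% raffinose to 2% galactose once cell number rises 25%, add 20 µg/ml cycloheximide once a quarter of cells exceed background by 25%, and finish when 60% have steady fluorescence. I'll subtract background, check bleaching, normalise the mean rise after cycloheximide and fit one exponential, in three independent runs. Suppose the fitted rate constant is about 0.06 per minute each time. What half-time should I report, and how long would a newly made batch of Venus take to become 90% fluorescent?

Report a maturation half-time of about 12 minutes. A newly made batch of Venus would take about 38 minutes to become 90% fluorescent.

Once cycloheximide stops translation, the remaining rise comes from protein that has already been made and is completing its chromophore. For a single first-order step, the fraction matured is 1 − exp(−kt). With k = 0.06 per minute, the half-time is ln(2)/k, or 11.6 minutes, and the time to 90% is ln(10)/k, or 38.4 minutes. If your model uses a mean maturation time, that is 1/k, or about 17 minutes.

The feature worth thinking through is that the cells set the schedule, so induction and recording times will differ between runs. This would bias the estimate if the rate depended on how long the cells had been induced, or if recording stopped before the curve had bent enough to define its plateau. With first-order maturation, though, an immature molecule has the same chance of maturing per minute whatever its age. Adding cycloheximide earlier or later changes the size of the immature pool, and thus the amplitude, which you normalise away. The growth trigger simply determines when induction begins.

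The stopping rule is also reasonable, because it waits until most cells have levelled off. At this rate, the rise is about 94% complete after four half-times, roughly 46 minutes, by which point you have around ten frames. That is enough to fit both the rate and the plateau, and omitting the last few percent of the tail will have little effect.

Use 0.06 per minute as the maturation rate constant in your model. Calculate the half-time separately for each of the three runs, and report their mean and standard deviation along with the strain and growth temperature.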